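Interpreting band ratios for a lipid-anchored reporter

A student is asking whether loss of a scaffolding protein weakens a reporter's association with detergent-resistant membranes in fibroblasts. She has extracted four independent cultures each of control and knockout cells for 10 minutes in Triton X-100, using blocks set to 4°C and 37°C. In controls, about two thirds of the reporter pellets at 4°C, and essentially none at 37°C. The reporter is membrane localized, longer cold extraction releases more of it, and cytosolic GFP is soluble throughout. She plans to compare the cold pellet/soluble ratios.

The two bands arise because detergent divides a fixed amount of protein, N, into a retained fraction, f, and a released fraction, 1 − f. With equal loading and a linear detection factor k, the background-subtracted signals are P = kNf and S = kN(1 − f). Their ratio is therefore R = f/(1 − f), independent of expression level.

For a fixed extraction time, f falls from a high plateau to nearly zero as temperature rises. Weakening the association moves that fall toward lower temperatures. For a small displacement d, the change in f is approximately d multiplied by the local slope.

On a plateau the slope is almost zero. Thus, when a protein pellets completely at 4°C and dissolves completely at 37°C, neither reading need respond, and one must add a temperature between them where controls begin to release it.

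Here, however, control f is about 2/3 at 4°C, giving R near 2, and extraction is still progressing. The cold sample already lies in the responsive range, so weaker association would lower R.

Her plan stands. She should calculate R for every cold sample, compare genotypes with Welch's t-test, and retain 37°C as the solubility check.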